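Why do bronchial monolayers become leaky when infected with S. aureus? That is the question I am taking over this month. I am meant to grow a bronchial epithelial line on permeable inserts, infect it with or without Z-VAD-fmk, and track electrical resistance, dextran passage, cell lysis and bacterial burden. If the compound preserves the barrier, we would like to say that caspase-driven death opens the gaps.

I see two leaps in that sentence, from leak to death and from drug to caspases. The lysis readings will help with the first. The second worries me more, because staphopain A from S. aureus accelerates killing in lung epithelial lines, and Z-VAD-fmk inhibits that protease in a test tube. It might do so in my inserts as well, though that is conjecture. An unchanged burden wouldn't dismiss the idea, given that in HeLa cells early killing can drop steeply without the protease while bacterial numbers stay put.

So I'll log reduced lysis as "Z-VAD-fmk-sensitive death" and reduced leak as "Z-VAD-fmk-sensitive barrier loss".

Naming caspases takes separate proof that they are necessary, beyond seeing them switched on. I'll try growing caspase-deficient monolayers, confirm that they seal as well as controls, and infect both with no compound added. I'll sample early and often so that I don't miss a delay.

We will say that caspase-dependent death contributes to the gaps only if those monolayers both die less and leak less.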